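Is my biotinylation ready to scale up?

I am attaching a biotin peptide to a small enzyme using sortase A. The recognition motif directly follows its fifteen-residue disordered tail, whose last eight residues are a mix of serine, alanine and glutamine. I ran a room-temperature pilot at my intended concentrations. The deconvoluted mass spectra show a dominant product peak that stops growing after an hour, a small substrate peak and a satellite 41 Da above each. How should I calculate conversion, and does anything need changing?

These peaks arise because sortase cuts within its motif and exchanges the downstream residues for your biotin peptide, giving substrate and product different masses. Either can pick up acetonitrile during electrospray, which explains the satellites at +41 Da.

The junction would deserve another look if aspartates and glutamates were clustered in roughly the five positions before the motif. That arrangement can slow ligation even in a disordered tail, and calls for an intervening glycine. Your tail has serine, alanine and glutamine there, and it also holds the motif well away from the folded domain. Keep the construct as it is.

Add each satellite's area to its parent, then calculate product / (product + substrate). If you find hydrolyzed protein, include its area in the denominator too. Treat the result as an estimate, since the species may ionize somewhat differently.

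Your pilot already used the real partner and reached a plateau, so scale up under the same conditions and stop at about an hour. Purify the conjugate and compare its activity with that of the unmodified enzyme.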